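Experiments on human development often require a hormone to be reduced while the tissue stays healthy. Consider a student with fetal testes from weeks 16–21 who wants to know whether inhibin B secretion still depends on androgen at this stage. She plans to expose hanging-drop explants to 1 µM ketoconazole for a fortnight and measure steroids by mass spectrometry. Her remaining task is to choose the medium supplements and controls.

A supplement that imitates the body can defeat an experiment. Here, hCG is the natural choice for sustaining Leydig cells, yet its stimulus may cancel the partial inhibition on which the model depends. It is also unnecessary, since basal testosterone output is sufficient even at these ages.

The student should therefore use serum-containing medium without hCG or LH. She divides each testis between vehicle and ketoconazole, both in 0.1% DMSO, and reserves extra fragments for 1 IU/mL hCG alone to demonstrate responsiveness. She collects all medium every 48 hours and pools it per fragment through day 14. Percentage suppression is 100 × (1 − T/V), where T is treated testosterone and V is the same fetus's vehicle mean.

She should anticipate losing only about a third to a half, so unchanged inhibin B would not prove independence from androgen.

Laboratories do not all agree, and she must establish suppression herself with a paired test. Longer or serum-free cultures may need hCG, in which case she should keep it only after showing that suppression persists with it.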